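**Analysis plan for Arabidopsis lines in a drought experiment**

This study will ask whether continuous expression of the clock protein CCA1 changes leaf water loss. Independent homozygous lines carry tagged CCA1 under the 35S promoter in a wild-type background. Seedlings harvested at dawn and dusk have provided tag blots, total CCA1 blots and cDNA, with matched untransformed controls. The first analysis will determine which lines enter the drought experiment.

No stage of selection will require elevated total CCA1. Because CCA1 represses its own gene, loss of native protein could conceal a functioning transgene, particularly at dawn.

Every line with full-length tagged protein will be assayed for the direct target TOC1 at dusk. Lines will qualify when 2^(−ΔΔCt), calculated with a validated reference, reproducibly falls below the range of control replicates. Water loss will not inform selection.

Evidence for reduced totals is limited and concerns mammalian CRY1, so we will quantify native and tagged bands separately to check what happens here.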